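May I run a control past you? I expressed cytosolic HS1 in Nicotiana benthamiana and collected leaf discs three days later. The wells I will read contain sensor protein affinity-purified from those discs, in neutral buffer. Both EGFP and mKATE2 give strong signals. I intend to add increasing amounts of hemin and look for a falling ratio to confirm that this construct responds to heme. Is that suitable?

Yes, use hemin. The concern with it arises when intact discs are bathed without surfactant, where even cytosolic sensors may stay flat, probably because uptake is poor. There you would raise heme with 5-aminolevulinic acid and lower it with gabaculine, expecting responses in cytosol, plastids and mitochondria but little in nuclei. Your protein is purified, so nothing separates it from the hemin, and there is no biosynthetic pathway for those compounds to act on.

Prepare fresh hemin and make a dilution series running from zero to an excess over the sensor. Hold protein, pH and solvent constant, and include protein-free blanks at each dose. Let the readings settle, subtract the blanks and plot EGFP/mKATE2 against added hemin. Binding should produce a decline that levels off. Keep the solutions dilute, since concentrated hemin absorbs enough light to distort fluorescence.

That curve answers your question. If you later image living leaves, check delivery separately, as reports on tissue responses are mixed.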